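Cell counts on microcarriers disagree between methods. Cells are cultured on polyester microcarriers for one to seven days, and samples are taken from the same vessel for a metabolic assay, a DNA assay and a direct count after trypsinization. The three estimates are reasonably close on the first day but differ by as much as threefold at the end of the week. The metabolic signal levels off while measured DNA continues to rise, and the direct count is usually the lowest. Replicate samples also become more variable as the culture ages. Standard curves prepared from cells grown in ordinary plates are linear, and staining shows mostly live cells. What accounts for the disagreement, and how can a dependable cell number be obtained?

Most likely the cells are becoming crowded, which affects each method differently. Metabolic signal levels off because dense cells are less active, reagent penetrates aggregates poorly and the substrate may run out. Trypsin leaves cells trapped in pores and matrix, so direct counts run low. DNA is usually closest to the truth, although it includes any retained dead cells. The growing scatter probably comes from clumps settling during sampling.

I would use DNA as the cell number and treat the metabolic result as activity.

- Sample in triplicate from a stirred suspension with a wide-bore tip, and normalize to carrier dry mass or bead count.
- Wash, freeze and thaw, then digest overnight with proteinase K at 56 °C before a PicoGreen assay.
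- Calibrate against counted cells digested identically, with blank carriers and a DNA spike to reveal background or adsorption.

To confirm the causes, use one day-seven sample. Stain the trypsinized carriers with DAPI, where remaining nuclei demonstrate incomplete harvest. Run the metabolic assay on full, half and quarter amounts of carriers, and shorten the incubation if the signal is not proportional. Also digest the residue again to check that DNA extraction was complete.

For an independent count, release nuclei with 0.1 M citric acid and 0.1% crystal violet. If you need intact cells, use collagenase before trypsin.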